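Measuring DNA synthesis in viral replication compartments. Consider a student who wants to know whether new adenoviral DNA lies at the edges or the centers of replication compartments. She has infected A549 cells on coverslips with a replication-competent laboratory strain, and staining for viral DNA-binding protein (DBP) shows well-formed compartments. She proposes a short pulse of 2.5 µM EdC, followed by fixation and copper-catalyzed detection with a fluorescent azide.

The cells making the viral DNA are A549, in which EdC labels adenoviral genomes well. A different nucleoside is needed in HEK293 and HER911 cells, where the virus replicates but EdC signal stays near background. Neither line is involved here, so the student should proceed as proposed. She pulses with EdC, fixes promptly, permeabilizes, performs the azide reaction, and immunostains DBP in a separate channel. Infected cells stained identically without EdC define the background. Intensity profiles drawn across the compartments then show where the new DNA lies relative to DBP.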